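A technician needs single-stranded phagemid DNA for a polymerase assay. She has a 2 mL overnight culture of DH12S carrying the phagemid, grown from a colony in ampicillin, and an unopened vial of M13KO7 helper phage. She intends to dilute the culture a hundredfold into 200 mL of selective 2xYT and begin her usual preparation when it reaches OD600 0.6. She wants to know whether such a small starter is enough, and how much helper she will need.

Most people would simply grow up the starter and calculate the helper dose from the large flask, and that is right here.

The reason follows from where the DNA comes from. Infected cells secrete it in particles, and with this host and helper, yield roughly tracks the number of cells initially infected, leveling off near OD600 0.6. Trouble arises when a sparse culture is infected, or an infected one is diluted, because later growth may add little production. Her starter has never met the helper, so all of its expansion happens before the count that matters.

At infection, she will have 0.6 × 8 × 10⁸ cells/mL × 200 mL, or 9.6 × 10¹⁰ cells. Three phage per cell therefore requires about 3 × 10¹¹ pfu. The starter volume appears nowhere in this calculation.

She should proceed at 37 °C, allowing 30 minutes standing and 90 minutes shaking before adding kanamycin to 75 µg/mL for overnight growth. Results vary between laboratories, so she should confirm her yield on a gel.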